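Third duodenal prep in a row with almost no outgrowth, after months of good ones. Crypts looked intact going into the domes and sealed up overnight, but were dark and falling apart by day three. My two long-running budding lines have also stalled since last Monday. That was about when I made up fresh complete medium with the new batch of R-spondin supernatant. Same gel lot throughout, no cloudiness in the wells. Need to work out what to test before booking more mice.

Test the new R-spondin supernatant first. Crypts that seal and then die by day three are typical of too little R-spondin, and the stalled lines point to the shared medium. The next possibility is another mistake in that bottle, such as omitted or degraded Noggin or EGF.

You can settle this without mice. Split one line, ideally a healthy thaw or a neighbour's culture, into triplicate wells of four media: the current bottle, that bottle plus 500 ng/mL recombinant R-spondin 1, fresh medium with the new supernatant, and fresh medium with recombinant protein. A proven old batch can replace the recombinant. Score budding at days three to five.

If spiking rescues the current bottle, R-spondin was lacking. If both fresh media work, the bottle was made wrongly. If only fresh medium with recombinant works, the supernatant may be inhibitory, perhaps from selection antibiotic left in during conditioning. If everything fails, replace the other supplements, check incubator CO2 and test for mycoplasma, which doesn't cloud medium.

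A merely weak batch may be usable, so titrate it at 5, 10 and 20%. Otherwise, remake it from early-passage producer cells without selection.

Move some of both lines into trusted medium today so you don't lose them, and book mice once they bud normally through a passage. In future, test each batch before the old one runs out.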